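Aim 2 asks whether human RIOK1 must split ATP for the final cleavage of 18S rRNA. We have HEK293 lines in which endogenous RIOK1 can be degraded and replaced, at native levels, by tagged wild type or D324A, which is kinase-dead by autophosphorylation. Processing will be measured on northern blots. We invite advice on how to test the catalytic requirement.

Review: Overexpression is no concern at native levels. However, the available mutant is called inactive on the strength of a different assay, and disabled things often keep enough function to drive a sensitive response. Software set to erase the variability in speakers' vowels can leave much of it in their headphones, probably through tracking errors, so their corrections may falsely seem independent of hearing.

Here, one ATP per particle could suffice, and a rescue would understate the role of catalysis. Indeed, D324A on matured 40S subunits appears to hold ADP and a phospho-aspartate, having split ATP without releasing the products. A free-phosphate assay would miss this.

Stall particles by depleting RPS26, then compare buffer, ATP and non-hydrolysable AMP-PNP (1 mM, one hour) for both proteins. Cleavage stimulated by AMP-PNP would suggest that binding suffices, whereas rescue alone leaves a single hydrolysis open.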